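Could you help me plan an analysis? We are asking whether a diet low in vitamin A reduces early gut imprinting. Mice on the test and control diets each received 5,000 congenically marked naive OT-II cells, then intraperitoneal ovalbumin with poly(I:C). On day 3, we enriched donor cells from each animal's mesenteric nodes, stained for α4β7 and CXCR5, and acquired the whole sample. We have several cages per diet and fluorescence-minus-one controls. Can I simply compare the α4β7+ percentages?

Yes, compare the α4β7+ percentage of donor cells directly between diets, starting with one value per mouse.

A day 3 reading needs extra care when mice receive 50,000 to 200,000 OT-II cells. Although competition for priming might be expected to lower α4β7, those transfers raise the positive fraction in mesenteric nodes, an effect that fades by day 5. Your mice received 5,000 cells, which is already the low-dose reference. You need no extra titration or correction, so proceed as usual.

1. Gate live, single CD4 cells carrying the donor marker, preferably with the diet labels hidden. Set the α4β7 and CXCR5 boundaries using your fluorescence-minus-one controls, and apply them consistently.
2. Check the donor event count in every file. Small transfers give modest early yields, so apply the same minimum count to both diets and report any exclusions. Keep the analysis in the nodes, since blood would contain too few donor cells to phenotype at this stage.
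3. For each mouse, calculate 100 × α4β7+ donor events / all donor events. Do the same for CXCR5 as a secondary outcome.
4. Plot the individual values, and subtract the control mean from the test-diet mean. Give a 95% confidence interval. Because cagemates share their food, use cage means or a model that accounts for cage.
5. Show donor recovery beside the percentages, so readers can see whether the diet also changed the size of the response.

A negative difference with an interval that excludes zero supports a lower early α4β7+ fraction on the test diet. A wide interval spanning zero leaves the question open. State the cell dose, immunization and sampling day in your report, and describe the outcome as receptor expression in the nodes, since you have not measured arrival in the intestine.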